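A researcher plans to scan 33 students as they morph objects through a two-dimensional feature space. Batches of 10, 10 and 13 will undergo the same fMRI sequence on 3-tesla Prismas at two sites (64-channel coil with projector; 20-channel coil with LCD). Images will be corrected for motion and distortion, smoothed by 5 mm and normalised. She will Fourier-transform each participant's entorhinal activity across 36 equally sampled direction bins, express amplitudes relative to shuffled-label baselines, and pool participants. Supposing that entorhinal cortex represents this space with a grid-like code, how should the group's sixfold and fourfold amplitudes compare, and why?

The sixfold amplitude should exceed its shuffled baseline, while the fourfold amplitude should stay near its own. A hexagonal grid maps onto itself every 60°, and grid orientations tend to cluster within a person. Entorhinal activity should therefore differ between trajectories aligned and misaligned with the grid axes, rising and falling six times around the circle. Such a lattice gives no reason for a repeat every 90°. Because Fourier amplitude ignores phase, participants with different grid orientations will not cancel when pooled.

Could combining two sites upset this? The coils differ in signal-to-noise ratio and the displays in appearance, but to change the ordering they would have to introduce a signal that varies with direction through feature space at a particular frequency. Each participant experiences all 36 equally sampled directions on the same equipment, and both amplitudes come from the same data. A difference in gain or noise therefore affects both, and is also present in that person's shuffled baseline. Noisier scans may shrink the measured effect somewhat, but they will not turn six cycles into four. The bins are also fine enough, with six samples per 60° cycle preserving about 95% of the amplitude.

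The expectation holds: the group should show a larger baseline-relative amplitude at sixfold than at fourfold, with fourfold near chance, reflecting the hexagonal symmetry of the code.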